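Dear Mira,

The shaded face of a mouse ear is supposed to provide a baseline for pigment gained on the face given ultraviolet light. Yet its deeper layer loses pigment, for unknown reasons, so comparing the faces exaggerates the gain.

Yeast geneticists likewise measure DNA repair against colonies from a circular control plasmid. One helicase mutant can yield no colonies with a control carrying telomere repeats, probably because those repeats hinder its maintenance. Repair then becomes incalculable. Each control has responses of its own.

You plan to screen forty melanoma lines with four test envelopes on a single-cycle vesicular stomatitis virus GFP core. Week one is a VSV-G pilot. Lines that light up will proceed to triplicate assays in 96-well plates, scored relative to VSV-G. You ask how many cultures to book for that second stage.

Book all forty. Your pilot lets one reference speak for everything, although it can fail for private reasons. Weak VSV-G entry would exaggerate scores as the shaded face does, and absent entry would cost you a usable line, like the yeast mutant.

Lines that resist VSV-G can be infected efficiently through another glycoprotein, probably because only that entry route is blocked. The examples are few, so I can't predict which of yours might qualify. Give every line all five envelopes, plus dose-matched envelope-free wells, and allow a 72-hour recheck of negatives. Reproducible signal from any envelope qualifies the line. Score each stock, below saturation, against itself on one susceptible line, and report VSV-G alongside.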